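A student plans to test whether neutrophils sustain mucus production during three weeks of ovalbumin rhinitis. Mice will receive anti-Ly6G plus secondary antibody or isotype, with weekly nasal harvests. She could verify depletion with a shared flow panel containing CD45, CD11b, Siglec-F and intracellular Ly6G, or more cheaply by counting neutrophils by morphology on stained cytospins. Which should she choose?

Injected antibody masks surface Ly6G, but neither method relies on that surface stain.

The real difference is that one method lumps together things that the other can distinguish. A lumped measurement understates whichever component changes most. Cells grown on fluorescent gelatin illustrate this: they digest spots beneath themselves and at a distance, the latter probably through released protease. Distant digestion can change far more, and adding the two obscures it.

The nose likewise holds two kinds of neutrophil, Siglec-F+ and Siglec-F−, which a routine cytospin count combines. Losing one could look like a partial loss of both. If mucus production continued, the student might discount neutrophils although one population had been present throughout.

She should choose flow cytometry. Prolonged treatment can lower Siglec-F+ neutrophils steadily while lowering Siglec-F− neutrophils only inconsistently. The mechanism is unknown and laboratories disagree, so she must check whether it happens in her allergy model. She should gate live CD11b+ Ly6G+ leukocytes, which excludes the Ly6G− eosinophils, and set the Siglec-F boundary with a fluorescence-minus-one control. For days 7, 14 and 21, she should report each subset's percentage and absolute count against time-matched controls. Any threshold for successful depletion applies to each subset separately, and her conclusion should state which cells were missing and for how long.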